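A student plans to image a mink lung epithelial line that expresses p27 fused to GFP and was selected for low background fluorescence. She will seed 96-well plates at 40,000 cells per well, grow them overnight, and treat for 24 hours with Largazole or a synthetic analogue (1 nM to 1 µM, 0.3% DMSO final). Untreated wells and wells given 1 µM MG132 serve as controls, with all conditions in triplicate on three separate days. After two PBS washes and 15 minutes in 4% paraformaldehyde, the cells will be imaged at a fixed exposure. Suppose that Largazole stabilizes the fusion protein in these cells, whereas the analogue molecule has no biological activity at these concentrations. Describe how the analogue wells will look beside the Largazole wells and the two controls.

The p27 protein is continually tagged with ubiquitin and destroyed by the proteasome, and GFP fused to it is destroyed along with it. Cells selected for low background therefore stay dim until something slows that turnover. The fusion then accumulates, mainly in the nucleus, where p27 normally resides. GFP fluorescence survives brief paraformaldehyde fixation, so at a fixed exposure, brightness reflects how much fusion protein has built up.

The untreated wells lack DMSO, so could the solvent itself raise the signal and make Largazole look active? It would have to substantially slow p27 degradation or arrest the cells, and such effects generally need around 1% or more. Most cultured lines tolerate 0.3% for a day. Moreover, every Largazole and analogue well contains the same 0.3%, so the solvent cannot produce a difference between the compounds or a trend with dose. It does not change the prediction.

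**The analogue wells will look like the untreated wells**, with only faint background fluorescence and perhaps an occasional brighter cell. There will be no increase from 1 nM to 1 µM, and the monolayer should have normal density and shape.

The Largazole wells will show green nuclear fluorescence that rises with concentration, both in brightness and in the fraction of positive cells. The lowest doses may be close to background, while the higher ones should be clearly brighter than the matching analogue wells.

The MG132 wells will show strong nuclear fluorescence because the proteasome is directly inhibited, although some cells may have rounded up or washed away after 24 hours. Their brightness confirms that the reporter can respond. Across the triplicates and the three days, she should see dim untreated and analogue wells beside bright MG132 and higher-dose Largazole wells.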